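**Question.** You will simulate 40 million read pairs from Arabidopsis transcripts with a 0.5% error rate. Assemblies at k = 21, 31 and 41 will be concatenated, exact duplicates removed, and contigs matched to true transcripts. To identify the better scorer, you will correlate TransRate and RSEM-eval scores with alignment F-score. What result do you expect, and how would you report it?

**Model answer.** Concatenation multiplies the candidates while the evidence available to support them stays constant. Wherever a resource is divided like this, one user's gain is another's loss, and the loser seems faulty. In fly wings, an overexpressed active receptor can suppress a related receptor's signal, probably by monopolizing a partner that both require.

Here the resource is multimapping reads. Removing exact duplicates leaves contigs that lie within longer ones, and probabilistic assignment can strip them of reads. Their F-scores carry no penalty for redundancy. I therefore expect a stripe of bottom scores that includes accurate sequences. It may cost one tool far more correlation than the other, giving a misleading impression of general superiority. Limited evidence suggests that RSEM-eval suffers more, but that does not follow from competition alone.

Since this stripe can determine the winner, I would report two analyses. The first uses all matched contigs, with average ranks for ties. The second excludes any contig at TransRate's minimum or at or below zero in RSEM-eval, after checking assigned read counts. For each I would give the contig count, both correlations, and their difference with a paired bootstrap interval. If the order changed, I would state that the ranking depends on bottom-scored contigs.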